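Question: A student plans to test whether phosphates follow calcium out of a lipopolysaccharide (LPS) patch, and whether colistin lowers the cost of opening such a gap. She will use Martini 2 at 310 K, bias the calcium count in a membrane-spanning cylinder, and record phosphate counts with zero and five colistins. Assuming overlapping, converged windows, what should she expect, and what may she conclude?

Model answer: The design follows a process entirely through counts, which say how much is present but not whether it can move. If changing a composition also changes a material's state, the free energy reflects both. A treatment that shifts the state change can then appear to oppose a process that it actually assists.

Phosphates do tend to leave with calcium. However, it is a particular property of Martini 2 LPS that depletion can freeze the headgroup sugars, ions and water, and five colistins bring this on at milder depletion. She should expect that her peptide profile may be the steeper one. Concluding that colistin stabilises the patch against calcium loss could invert the truth. The freezing is a suspected artifact, though not a proven one, because polymyxins also order LPS experimentally.

She may conclude nothing about cost until every window has been examined for freezing. Using equal intervals, such as the final microsecond, she should map the time-averaged densities of calcium, core and headgroup water separately. She should also plot mean lipid A phosphate root mean square fluctuation against calcium density. Frozen windows show sharp spots and less fluctuation than the unbiased, peptide-free membrane. She can interpret the difference where both systems remain mobile. If stiffening tracks freezing, she must report that the two effects are inseparable in her data.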